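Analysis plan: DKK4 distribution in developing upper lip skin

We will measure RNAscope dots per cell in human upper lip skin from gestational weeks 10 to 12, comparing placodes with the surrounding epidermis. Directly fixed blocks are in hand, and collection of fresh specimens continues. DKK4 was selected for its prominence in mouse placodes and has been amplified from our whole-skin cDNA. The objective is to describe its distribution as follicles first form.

Dots arise from transcripts and background, and in native human fetal skin DKK4 is so scarce that background should dominate, despite successful PCR. We will therefore define placodes by EDAR and compare their counts with negative-probe counts. Probe validation will use explants cultured for about 20 hours with WNT3A (250 ng/mL) and RSPO2 (500 ng/mL), against vehicle. Because culture induces DKK4, explants will not contribute to native estimates. As prior evidence is thin, blank placodes will be classed as below detection only if stimulated explants stain. Otherwise, we will troubleshoot.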